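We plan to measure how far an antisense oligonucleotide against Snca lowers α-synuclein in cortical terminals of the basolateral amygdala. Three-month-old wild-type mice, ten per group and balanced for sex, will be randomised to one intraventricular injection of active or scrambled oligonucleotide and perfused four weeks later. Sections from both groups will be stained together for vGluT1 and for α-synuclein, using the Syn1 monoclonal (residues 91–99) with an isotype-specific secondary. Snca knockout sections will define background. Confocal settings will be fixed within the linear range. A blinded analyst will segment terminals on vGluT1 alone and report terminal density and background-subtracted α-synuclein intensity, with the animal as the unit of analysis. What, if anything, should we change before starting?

You are measuring a fall in protein inside terminals, so the first concern is whether that fall could change which terminals get counted. Segmenting on vGluT1 alone avoids losing them as their α-synuclein fades, and reporting density would help reveal a substantial change in the population being sampled.

The interval deserves some thought. After a few days, protein already at synapses would lag behind the reduction in message, while after many months the oligonucleotide's effect could be wearing off. Four weeks should lie usefully between those extremes. It may not be the lowest point, but that does not undermine a measurement reported at four weeks. Similarly, a very low dose might barely reach the cortical cell bodies, and a very high one could add toxicity with little further lowering. Nothing you describe suggests either problem, and you are measuring the effect of one regimen rather than seeking the maximum.

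At the dim end of the signal, background could make strong knockdown appear to level off. Knockout sections define that floor, including nonspecific antibody binding, while the linear settings protect the bright end. Syn1 recognises mouse α-synuclein, and masking of its epitope by aggregation is unlikely to matter in young wild-type animals. The isotype-specific secondary should limit background from endogenous mouse immunoglobulin, and staining the groups together removes an obvious batch effect.

Some vGluT1 terminals in this region come from the hippocampus or local neurons, so the marker enriches for cortical inputs without proving their origin. That affects how you describe the population, but it does not bias the treatment comparison or justify adding tracing. Ten animals per group should be reasonable for a substantial reduction, although not for subtle sex differences, and your analysis correctly avoids treating terminals as independent replicates.

I would start as planned, with no changes to the experiment, and report the result as the reduction in α-synuclein immunoreactivity in vGluT1-positive terminals at four weeks. I am quite confident that this design will give an interpretable estimate. How large the reduction will be remains open, since that depends on the oligonucleotide's potency and distribution.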